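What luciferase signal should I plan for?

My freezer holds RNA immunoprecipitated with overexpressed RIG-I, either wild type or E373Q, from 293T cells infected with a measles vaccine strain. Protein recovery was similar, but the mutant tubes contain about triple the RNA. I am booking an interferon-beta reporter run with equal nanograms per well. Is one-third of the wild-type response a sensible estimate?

Expect something close to background. One-third assumes that viral capture is unchanged, but E373Q cannot hydrolyze ATP to release host RNA, which apparently occupies it instead.

Include an irrelevant-protein pulldown as your blank, and read the mutant's relative activity per nanogram from serial dilutions of wild-type RNA. Multiply by three, your yield ratio. Mere dilution gives about one, while a much lower product indicates lost stimulatory RNA. If the signal matches the blank, report an upper bound. The mechanism is inferred, so check viral RNA in inputs and pulldowns.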